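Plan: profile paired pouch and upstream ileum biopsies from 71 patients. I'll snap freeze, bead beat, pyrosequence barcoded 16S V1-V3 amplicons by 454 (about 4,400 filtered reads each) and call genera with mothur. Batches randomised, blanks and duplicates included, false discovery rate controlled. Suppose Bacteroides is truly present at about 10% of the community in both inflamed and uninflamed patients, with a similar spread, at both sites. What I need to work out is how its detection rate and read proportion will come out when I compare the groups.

I'll start with the counting. A genus at 10% in a library of 4,400 reads should give about 440 reads, with a sampling standard deviation of about 20, or roughly half a percentage point. Even a patient carrying only 1% would give about 44 reads. For sampling alone to cause frequent misses, abundance would have to fall below roughly 0.05%, so depth is no obstacle.

Next I wonder whether the method could distort the proportion. Lysis efficiency, primer matching and 16S copy number all separate read share from cell share. But Bacteroides lyses readily, amplifies well with the usual V1-V3 primers and is easy to classify to genus from this region. Its measured share could sit somewhat above or below 10%, but the same bias applies to both groups. To create a difference, the rest of the community would have to shift substantially towards organisms that are recovered much better or worse, and nothing here suggests that.

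I also ask whether inflamed biopsies, with more host DNA and perhaps less bacterial template, could lose the signal. Host DNA mainly reduces amplification yield and leaves the ratios among bacteria largely intact. Template would have to be so scarce that contaminants or chance amplification dominated, which is unlikely for most pouch and ileal biopsies and should show up in the blanks and duplicates.

So I expect Bacteroides to be detected in all or nearly all samples from both groups at both sites, with read proportions in the neighbourhood of 10% and overlapping distributions. Any true non-carriers would lower detection similarly in both groups. Neither comparison should show a significant difference beyond the occasional chance result. Because detection will be at its ceiling, read proportion is the more informative measure.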